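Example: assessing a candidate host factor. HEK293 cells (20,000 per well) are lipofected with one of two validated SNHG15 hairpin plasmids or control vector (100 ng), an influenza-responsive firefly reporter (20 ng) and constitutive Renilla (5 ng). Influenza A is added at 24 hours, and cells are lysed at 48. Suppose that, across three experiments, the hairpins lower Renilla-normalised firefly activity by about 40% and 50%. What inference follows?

My first thought is that the hairpins might simply make the cells sick. However, Renilla comes from essentially the same transfected cells, so cell loss and general reductions in expression should largely cancel. Toxicity would have to halve viral reporter output relative to Renilla, within 48 hours and with two different sequences. That seems unlikely unless raw Renilla also falls markedly.

I also wonder whether the lipid, plasmid DNA or hairpins trigger an antiviral response. Lipid and DNA loads are matched in the control, and HEK293 cells respond weakly to transfected DNA. Individual hairpins can induce interferon or silence unintended targets, but agreement between two validated ones makes their shared target the likelier explanation.

Finally, the virus itself can suppress Renilla through host shutoff. Less infection would then spare Renilla and enlarge the drop in the ratio, which could affect the magnitude but would still reflect reduced viral activity.

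I infer that SNHG15 probably supports influenza A infection in these cells, since knocking it down lowers viral polymerase-driven reporter activity by roughly 40–50%. This does not identify the affected step or imply an equal fall in infectious yield. Rescue with hairpin-resistant SNHG15 and a virus titration would be my next steps.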